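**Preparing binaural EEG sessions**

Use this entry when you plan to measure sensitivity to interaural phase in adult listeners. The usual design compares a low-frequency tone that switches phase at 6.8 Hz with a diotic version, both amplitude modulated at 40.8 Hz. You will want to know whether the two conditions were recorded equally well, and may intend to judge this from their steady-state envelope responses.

1. Do not require equal amplitudes at 40.8 Hz. Switching increases the average response despite identical envelopes.
2. If you need a match, modulate at 81.6 Hz and retain 6.8 Hz switching. The conditions then show no detectable difference.
3. Pilot for clear, matching responses, since setups departing from 500 Hz, ±90°, the right mastoid and older listeners may behave otherwise.
4. If you must use 40.8 Hz, begin with artifact rejection rates and noise in nearby nonharmonic bins, which reflect quality more directly. When both are acceptable and similar across conditions, keep the recording.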